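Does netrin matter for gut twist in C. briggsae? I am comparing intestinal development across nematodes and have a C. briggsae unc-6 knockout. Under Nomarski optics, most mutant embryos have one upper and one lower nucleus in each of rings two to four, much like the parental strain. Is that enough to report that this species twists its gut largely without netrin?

An upper and a lower nucleus can appear either because the cells rotated or because the nuclei moved inside stationary left and right cells. In C. elegans netrin mutants, this disguises an almost fully penetrant defect as a slight one, so your apparent species difference may vanish.

Label intestinal membranes in one colour and all membranes in another, then reslice confocal stacks across each ring. Locate the ventral midline from the neurons and the dorsal midline from the hypodermis between the muscle quadrants. If the two cell boundaries remain near those midlines, the ring has not rotated. If both have swung the same way, giving a dorsal and a ventral cell, it has. One displaced boundary does not count. Follow the original right cell at roughly eight-minute intervals to distinguish normal from reversed turns.

These criteria come from C. elegans, and I cannot say how often nuclei mislead in C. briggsae. Establish timing and direction in your parental strain, then compare nuclear and boundary calls in the same mutant embryos to find out.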